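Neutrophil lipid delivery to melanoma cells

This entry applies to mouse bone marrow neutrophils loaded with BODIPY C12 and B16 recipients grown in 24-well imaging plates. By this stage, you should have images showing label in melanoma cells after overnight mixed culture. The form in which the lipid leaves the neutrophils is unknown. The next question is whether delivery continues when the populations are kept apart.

1. Set up both 0.4 µm inserts and conditioned medium at matched cell ratios. Inserts alone can falsely suggest contact dependence, possibly by retaining large vesicles or droplets.
2. Condition dye-free medium with washed, labeled neutrophils for 24 hours. Save the last wash to test for dye carryover.
3. Centrifuge at 300 × g for five minutes and verify that no neutrophils remain. Keep the floating layer, because droplets rise. Avoid freezing, harder spins, and sterile filtration, which can damage or remove large carriers.
4. Pass a separate portion through a 0.4 µm filter to test filtration independently of dose and timing. Also filter albumin-bound probe alone to detect adsorption.
5. Give B16 cells 500 µL per well of each preparation. Acquire confocal stacks at 6 and 24 hours to confirm internalization.
6. Read the routes together. Signal in both indicates contact-free delivery with some small carriers. Signal from unfiltered medium alone also shows that contact is unnecessary. If neither works, compare mixed culture again.
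7. Isolate and image particles before naming a carrier, because disagreement between routes is only indirect evidence of size.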